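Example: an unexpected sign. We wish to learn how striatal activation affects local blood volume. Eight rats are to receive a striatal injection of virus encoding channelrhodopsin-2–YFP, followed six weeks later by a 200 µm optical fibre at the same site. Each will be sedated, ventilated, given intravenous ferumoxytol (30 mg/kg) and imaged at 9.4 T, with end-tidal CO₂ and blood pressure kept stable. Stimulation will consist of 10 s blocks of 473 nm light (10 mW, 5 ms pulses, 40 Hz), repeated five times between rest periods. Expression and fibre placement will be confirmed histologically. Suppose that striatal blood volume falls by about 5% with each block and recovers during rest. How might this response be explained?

I start with what the scanner sees. With ferumoxytol, less blood means less iron in the voxel, so a fall in volume appears as a brighter image. Could the light do that without channelrhodopsin? The duty cycle is 20%, so 10 mW pulses average 2 mW, which I would roughly expect to warm the tip region by a few tenths of a degree. Warming mainly darkens the image nearby, and both heat and blue light tend to dilate vessels. These effects would mimic increased volume, so they are small and mostly of the wrong sign. Visual stimulation by stray light should chiefly affect visual pathways. An opsin-free rat would check both.

I also wonder about a systemic change, but stable pressure and CO₂ leave little room for one that follows every block.

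That leaves the tissue itself. Most striatal neurons are GABAergic projection cells, and their firing need not dilate vessels as cortical activation usually does. They and local interneurons can release vasoactive transmitters, including opioid peptides and neuropeptide Y, and can inhibit their neighbours.

I would therefore read this as real, neurally evoked vasoconstriction, most likely through local transmitter release. It does not show that striatal firing fell. Electrical recording and local antagonists would separate constriction during increased activity from net suppression.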